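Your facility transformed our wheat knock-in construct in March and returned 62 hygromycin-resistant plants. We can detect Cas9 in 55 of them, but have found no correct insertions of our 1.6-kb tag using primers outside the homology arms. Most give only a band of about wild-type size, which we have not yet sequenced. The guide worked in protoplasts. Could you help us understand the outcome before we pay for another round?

The likeliest explanation is that insertion was too rare to appear in 55 plants. Precise knock-ins of this size in wheat often occur at 1% or less, and even at 1% you would find none about 58% of the time. Before paying for another round, we suggest these checks:

1. Sequence the wild-type-sized band from about 20 Cas9-positive plants, distinguishing the A, B and D copies. Frequent indels would mean that cutting worked but repair used end joining. Few or none would suggest poor Cas9 or guide expression, or a cultivar mismatch, despite the protoplast result.
2. Rescreen every plant at both junctions, pairing a tag primer with one outside the arm. Your current PCR favours the shorter allele and can miss heterozygous or chimeric insertions. Sample several tillers and sequence any positives or unusual bands.
3. Check that the donor is present and that the guide cannot recut the tagged allele.

If cutting was poor, fix the guide or expression first. If it was good, consider an exonuclease-fused Cas9 or an excisable donor, tested in protoplasts. With Agrobacterium delivery, an excisable donor may also benefit from a U6 promoter outside the right arm, reading back through the tag, possibly by opening the duplex. This is unproven in wheat and depends on placement, so compare it with left-end forward and promoterless versions first. Even at 1%, you would need about 300 plants for a 95% chance of one insertion.

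Please keep the plants and collect seed. Those retaining active Cas9, the donor and an uncut target may yield insertions in their progeny without another transformation.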